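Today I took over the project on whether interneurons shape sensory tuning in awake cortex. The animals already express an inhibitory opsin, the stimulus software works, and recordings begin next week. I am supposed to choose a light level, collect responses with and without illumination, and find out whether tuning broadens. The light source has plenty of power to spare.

I should start dim and stop at the first clear rise in spontaneous firing, judging suppression by spikes because brightness can mislead. Chasing complete silencing could abolish responses and leave the cortex permanently bursty. Even one bright calibration series might spoil my later control trials along with the illuminated ones, hiding real broadening. That danger is unmeasured, and not every lab sees it, so I will check for myself. I will record light-off firing, burstiness, and evoked responses before any exposure, after calibration, and when I finish. If they change and stay changed, I cannot trust a null.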